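A bacterial geneticist naturally assumes that an uninduced transposase is harmless. However, bacteria carrying a hyperactive version with its transposon can die out within several passages, probably because leaky expression damages the plasmid or essential genes.

Likewise, a mutant calcium channel can flatten the standard entry assay while cells keep producing calcium spikes, probably fed by undetected influx. In both cases, something labelled inactive does enough, given time, to change the outcome.

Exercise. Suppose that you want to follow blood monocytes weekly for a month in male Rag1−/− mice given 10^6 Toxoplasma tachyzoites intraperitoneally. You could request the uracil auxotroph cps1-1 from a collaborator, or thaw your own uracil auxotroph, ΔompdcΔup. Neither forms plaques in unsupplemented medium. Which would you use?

Solution. The strains look equivalent only in an all-or-none test, which can hide a remainder that accumulates over weeks. The blank plaque assay corresponds to the flat calcium trace, and tissue uracil probably supplies the trickle. In these mice, ΔompdcΔup expands about tenfold by day 12 without reverting, and kills between days 14 and 21. Choosing it would cost you the animals and the later samples.

Request cps1-1, which this host reportedly tolerates. What distinguishes the strains in culture is how little nutrient restarts growth: about 1 µM uracil for ΔompdcΔup, but 32 µM for cps1-1. Confirm this side by side, infecting fibroblasts with twice-washed parasites and adding zero uracil or doubling concentrations from 0.25 to 512 µM. Score 50 vacuoles per culture after 32 hours. Because no threshold is validated as safe, also pilot your dose for four weeks with humane endpoints.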